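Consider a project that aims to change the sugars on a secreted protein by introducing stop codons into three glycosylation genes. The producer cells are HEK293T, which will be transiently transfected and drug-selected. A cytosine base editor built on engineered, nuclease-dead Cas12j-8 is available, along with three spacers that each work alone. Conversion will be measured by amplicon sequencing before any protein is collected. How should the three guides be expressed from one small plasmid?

The guides can share one transcript, with nothing but direct repeats between the spacers.

The biochemistry of the enzyme suggests otherwise. Purified Cas12j enzymes use the RuvC active site both to cut DNA and to divide an array into guides, and that site is inactivated in a base editor. A designer might therefore put a tRNA or ribozyme at every junction. Yet in transfected, drug-selected HEK293T cells, engineered dead Cas12j-8 editors edit three sites without those parts. Including them from the start adds length and complexity before any need has appeared. How the guides become functional is unknown, but using the array does not depend on the answer.

The procedure has five steps.

1. Confirm that the editor is built on endCas12j-8, the dead variant with five activity-enhancing arginine substitutions. This choice matters greatly, since its editors often outperform unsubstituted ones by severalfold or more.
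2. Place the three proven spacers after a single U6 promoter, in the order repeat, first spacer, repeat, second spacer, repeat, third spacer.
3. Transfect one culture with the editor and this array, and another with the editor and a mixture of the three single-guide plasmids. Keep editor DNA and total guide DNA equal between them.
4. Select both cultures alike and sequence all three loci. At each intended stop codon, divide the reads carrying the change by all reads covering that base.
5. Compare the cultures base by base. Consistently lower conversion with the array means that it is costing efficiency at that target.

One variation is worth knowing. An array ending in a single self-cleaving HDV ribozyme edits about as well as separate guides. Editing stays efficient without the ribozyme, although it is not established whether some efficiency is lost. Include it if the project calls for the layout known to match separate guides. Otherwise, build the bare array and expect edits in all three glycosylation genes.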